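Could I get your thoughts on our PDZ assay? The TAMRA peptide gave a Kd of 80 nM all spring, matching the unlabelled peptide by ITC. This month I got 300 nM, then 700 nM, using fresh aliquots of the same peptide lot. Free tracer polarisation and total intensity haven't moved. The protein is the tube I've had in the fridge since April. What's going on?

Your protein has most likely been losing activity in the fridge. The fit assumes that all of it can bind, so a shrinking active fraction appears as a rising Kd. Your numbers would correspond to about a quarter, then a tenth, of the original activity. Fresh peptide aliquots with unchanged polarisation and intensity make the tracer an unlikely culprit.

The quickest test is to titrate a frozen aliquot or new prep beside the April tube, using the same tracer and freshly made buffer. If the new protein gives about 80 nM, retire the old tube.

These are the likeliest ways for it to have gone off:

1. It has aggregated or precipitated. Spin for 10 minutes at top speed in a cold microfuge and remeasure the supernatant concentration. If the corrected concentration restores the Kd, you have simply lost soluble protein. Soluble aggregates need size exclusion, which also lets you recover the monomer.

2. It has oxidised, if it contains cysteines. Any DTT added in April is long gone. Treat a sample with 5 mM fresh DTT or neutralised TCEP for 30 to 60 minutes and see whether binding returns.

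3. It has been degraded by trace proteases or microbes. Look for smaller bands by SDS-PAGE, adding a non-reducing lane to catch disulfide dimers. Intact mass will reveal smaller clips. Degraded protein needs replacing.

If both proteins give 80 nM in fresh buffer, your old buffer was at fault. If both bind weakly, check pH, salt and reader temperature against your spring conditions. Should that turn up nothing, repeat the ITC, where low stoichiometry with unchanged affinity indicates inactive protein.

For the next batch, snap-freeze single-use aliquots with 10% glycerol, store them at -80 °C, and keep thawed protein for only a few days. Include a reference titration on each plate, and repeat any measurements that relied on the April tube since its last 80 nM result.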